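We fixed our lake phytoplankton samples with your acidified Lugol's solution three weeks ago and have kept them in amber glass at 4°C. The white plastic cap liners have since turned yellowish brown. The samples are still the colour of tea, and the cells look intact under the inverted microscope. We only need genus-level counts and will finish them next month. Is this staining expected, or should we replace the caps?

Yes, that staining is expected, and you don't need to replace the caps. Iodine vapour is absorbed by many plastics and turns them yellow or brown. Tea-coloured samples with intact cells still have enough preservative, and should be fine for genus-level counts next month.

Keep the bottles upright, tightly closed and dark at 4°C. Because the liners take up a little iodine, check the colour every couple of weeks, drawing some into a clear pipette since amber glass hides fading. If a sample has gone pale straw, add Lugol's a drop or two at a time until it looks like weak tea again. The usual full dose is about 0.5 to 1 mL per 100 mL, so a top-up takes much less.

Only change a cap if it leaks or the liner is cracked, swollen or brittle, or if that bottle keeps fading. PTFE-lined caps are the best replacement, and are worth using if you decide to archive the samples.

When you count, let the bottles reach room temperature and invert them gently before filling the settling chambers, which reduces bubbles and uneven settling. If any cells are too dark to identify, a little dilute sodium thiosulphate added to that subsample will clear them.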